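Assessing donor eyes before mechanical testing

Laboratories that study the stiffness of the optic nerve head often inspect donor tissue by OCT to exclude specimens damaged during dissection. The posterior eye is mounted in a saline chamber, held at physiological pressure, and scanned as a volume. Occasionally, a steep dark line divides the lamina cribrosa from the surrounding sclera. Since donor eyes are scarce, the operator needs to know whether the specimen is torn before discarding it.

Darkness in OCT means that little light was detected, which can happen even where tissue is present. A conventional instrument senses only the polarization that matches its reference beam, and birefringent scleral collagen can shift light out of that state. The resulting band needs no vessel above it, withstands averaging, and may extend through successive sections and the en face view. The essential test is whether it survives when both polarizations are counted.

First, confirm that the instrument offers polarization-diversity detection, meaning that it records two orthogonal channels. A swept source is no assurance of this. Move the specimen to a suitable instrument if needed, and acquire a dense volume with the reference powers balanced.

Second, reconstruct the complex signals twice. The quantity |E1 + E2|² imitates a conventional scan, whereas |E1|² + |E2|² is insensitive to polarization.

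Third, if shadows obscure the lamina, transform both reconstructions into attenuation maps with μ = ln(1 + I/S)/(2Δ). Here I is a pixel's linear intensity, S is the sum of intensities beneath it, and Δ is the axial pixel spacing. This transformation does not itself correct birefringence.

Fourth, find the original line in the conventional-style reconstruction. Without this step, an apparent disappearance may only reflect a different section.

Finally, view that exact section in the polarization-independent reconstruction and confirm the reading on paired en face images. A line that fills with tissue is an artifact and gives no reason for rejection. One that persists without shadowing supports a structural defect.

Where only conventional scans are available, log the device and describe the line as suggestive of a defect, adding that a birefringence artifact could not be excluded. Keep edge findings separate from central holes, and check whether reclassifying some affects the conclusions. Evidence is limited and comes from living glaucomatous eyes, where most gaps appear genuine. Each laboratory should use paired images to learn how often its own specimens are affected.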